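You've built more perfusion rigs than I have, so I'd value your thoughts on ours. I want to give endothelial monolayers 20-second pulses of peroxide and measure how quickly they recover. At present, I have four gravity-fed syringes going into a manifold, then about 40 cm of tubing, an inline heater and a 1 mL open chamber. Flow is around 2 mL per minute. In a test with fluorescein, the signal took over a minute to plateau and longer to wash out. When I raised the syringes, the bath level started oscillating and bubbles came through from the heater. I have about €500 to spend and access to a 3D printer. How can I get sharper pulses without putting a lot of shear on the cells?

Shrink the chamber first, then move the switching point next to it. At 2 mL/min, a mixed 1 mL bath needs about 90 seconds for 95% exchange, which matches your fluorescein test.

- Use a commercial channel slide about 5 mm wide and 0.8 mm high. At 2 mL/min, shear is roughly 0.5 dyn/cm², and cells near the inlet should see exchange within a few seconds. A closed channel also eliminates level oscillations.
- Connect the manifold through 5 cm of 0.5 mm bore tubing, which holds only 10 µL.
- Remove the shared heater and warm the lines upstream and the stage instead. Hold reservoirs slightly above 37°C so gas escapes there, adding peroxide just before use.
- Spend roughly €250 on two or three solenoid pinch valves, an Arduino and drivers, and the rest on slides, fittings and warming. Print the holders, since printed wetted parts can leak or leach.

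If you need an open bath, place a multibarrel outlet about 0.5 mm from the imaged cells, starting at 0.2 mL/min with background perfusion running. Put the suction in a separate well to steady the level.

Match flow between lines and repeat the fluorescein test at the cell plane, aiming for washout at least five times faster than recovery. Include a buffer-to-buffer switch, since endothelial cells respond to flow changes.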